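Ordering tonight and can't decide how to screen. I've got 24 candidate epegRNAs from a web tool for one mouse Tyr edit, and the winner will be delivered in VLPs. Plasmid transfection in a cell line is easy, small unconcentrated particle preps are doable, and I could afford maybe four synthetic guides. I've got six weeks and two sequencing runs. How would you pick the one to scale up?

I'd narrow the 24 by plasmid transfection, then pick the winner in small VLP preps, since sustained plasmid expression hides differences in loading and potency. Tonight, order cloning oligos for all 24 plus amplicon primers. Skip synthetic guides, which don't test packaging.

Keep the spacers at their native 20 nucleotides, checking that neither the tool nor your overhangs add a 5' G, which can reduce loading and editing in VLPs. For spacers not starting with G, also order a version with G replacing the first base. Neither always wins, so compare both for your finalists in particles.

- In weeks one and two, clone everything into the epegRNA backbone carrying your VLP system's aptamer, so you screen the final molecule.
- In week three, transfect mouse cells in triplicate 96-well format, using about 150 ng editor and 50 ng guide plasmid. Include a proven guide and untreated cells, and harvest at 72 hours for the first sequencing run.
- In weeks four and five, make the top six as VLPs side by side in six-well plates, alongside your positive control. Test roughly 5, 15 and 50 µL of filtered supernatant per well, including any nicking guide you intend to use.
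- In week six, sequence again and choose the best precise editing at nonsaturating doses with few indels.

Unconcentrated particles can be weak, so PEG-concentrate the leftover supernatant and include that dose in the same run.

Before ordering, check that your line carries the starting Tyr allele, as several common lines come from albino mice. If it doesn't, use one that does or integrate a short target cassette while you clone.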